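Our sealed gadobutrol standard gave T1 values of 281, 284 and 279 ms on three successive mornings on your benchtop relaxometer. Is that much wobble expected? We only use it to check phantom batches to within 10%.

Yes, that's normal. Your readings average 281 ms with a standard deviation of about 2.5 ms, or just under 1%, and show no sign of a trend. That is good day-to-day repeatability for a benchtop relaxometer and comfortably inside your 10% tolerance, so carry on checking phantoms.

Most of the wobble is probably sample temperature, with a little from tube position and the fit. The T1 of a gadobutrol solution changes by roughly a couple of percent per degree, so a fraction of a degree could account for the whole spread. Gadobutrol itself is very stable in a sealed tube.

Temperature is also the thing to watch with the phantom samples, since one fresh from the fridge or bench could be off by enough to fail a good batch. Give each tube 10 to 15 minutes at the probe temperature, use the same fill height, and keep the recycle delay at least five times the longest T1 you expect. Make sure your target values refer to the same temperature and field, because the phantoms will read somewhat differently in a scanner at room temperature.

I'd run the standard at the start of each session, log the value, and accept anything within about 3% of the mean, roughly 273 to 290 ms. If it ever falls outside that, let it equilibrate for longer, rerun the frequency and pulse calibration, and measure again. A mark at the meniscus is a handy way to confirm over the months that the seal is holding, as evaporation would slowly shorten T1.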